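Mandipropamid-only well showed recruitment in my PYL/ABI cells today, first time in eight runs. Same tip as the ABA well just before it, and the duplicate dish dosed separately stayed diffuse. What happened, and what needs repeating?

Most likely the tip carried ABA into that well. Ordinary PYL/ABI shouldn't respond to mandipropamid, which needs the engineered receptor, and your separately dosed duplicate and seven earlier runs agree. Carryover is especially plausible with concentrated stock, since just 0.1 µL of 100 mM ABA in 1 mL gives 10 µM.

Only that comparison needs repeating:

1. Discard any mandipropamid aliquot or working dilution the shared tip entered, since it may now contain ABA.
2. Set up vehicle, fresh mandipropamid and ABA wells in duplicate at your usual doses, with matched solvent.
3. Use a new tip for every addition, dose ABA last, and image with the same timing and settings.
4. Once the mandipropamid wells have stayed diffuse for the usual period, add ABA to them to show those cells could respond.

If only ABA recruits, you're done. If fresh mandipropamid recruits too, try an independent stock, then check that the cells carry the intended receptor rather than the mandipropamid-responsive variant.

Log today's well as suspected carryover and exclude it for the shared tip. The earlier runs stand, as do today's ABA well and the duplicate, but recheck anything dosed afterwards from the same tip or tube. Keeping ABA in a separate rack makes this slip harder to repeat.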